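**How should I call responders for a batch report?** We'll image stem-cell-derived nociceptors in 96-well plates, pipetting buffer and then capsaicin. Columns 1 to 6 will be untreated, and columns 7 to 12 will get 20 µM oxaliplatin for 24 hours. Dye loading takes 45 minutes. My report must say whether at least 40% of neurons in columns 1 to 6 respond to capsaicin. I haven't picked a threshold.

**Best answer:** The natural reference is your buffer addition, although that also gives the cells a push. Whenever a control evokes real signals, a threshold built on it gets too strict. Oxaliplatin can make nociceptors respond to that push, so agonist responders may well be undercounted in the right half of your plate.

To affect your report, though, those signals would have to enter the thresholds for the wells you're counting. Your question concerns only untreated columns, and a threshold calculated within a well takes nothing from its neighbours.

Use the ordinary method. For each addition, subtract the preceding baseline from each cell's smoothed peak. Count capsaicin responses above that well's buffer mean plus three standard deviations, and compare the percentage for columns 1 to 6 with your 40% requirement.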